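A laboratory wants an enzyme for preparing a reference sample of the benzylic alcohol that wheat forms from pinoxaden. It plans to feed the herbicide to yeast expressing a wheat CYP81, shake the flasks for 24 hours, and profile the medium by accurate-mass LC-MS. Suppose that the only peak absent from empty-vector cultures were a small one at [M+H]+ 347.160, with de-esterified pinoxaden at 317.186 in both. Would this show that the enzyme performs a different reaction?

The flasks are sampled once, long after reaction begins, and they contain a whole cell's catalysts. Such a sample shows where material comes to rest. Early products that remain reactive can vanish into whichever later product cannot turn back.

The gain here is 29.974 Da, which fits conversion of a methyl group to a carboxylic acid. The desired alcohol (+15.995) and the aldehyde (+13.979) lie on the way. Those two interconvert, but acid formation can remove both despite the reductases of yeast. To infer an unrelated reaction would be to reject an enzyme that probably makes the very compound wanted.

The acid, without detectable alcohol, is the expected outcome for a CYP81 given pinoxaden for a day in yeast. Once confirmed by fragmentation or a standard, it supports the initial hydroxylation. It does not show that the P450 performs every step, or that the acid dominates in wheat.

The laboratory should sample at 1, 3 and 6 hours to see whether there is a window for harvesting alcohol. If some is obtained, feeding it to empty-vector yeast would test whether the host can finish the oxidation. Microsomes are also worth trying, but a blank there would not overturn the result, since enzymes that seem inactive in microsomes can still yield the acid in live cultures.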